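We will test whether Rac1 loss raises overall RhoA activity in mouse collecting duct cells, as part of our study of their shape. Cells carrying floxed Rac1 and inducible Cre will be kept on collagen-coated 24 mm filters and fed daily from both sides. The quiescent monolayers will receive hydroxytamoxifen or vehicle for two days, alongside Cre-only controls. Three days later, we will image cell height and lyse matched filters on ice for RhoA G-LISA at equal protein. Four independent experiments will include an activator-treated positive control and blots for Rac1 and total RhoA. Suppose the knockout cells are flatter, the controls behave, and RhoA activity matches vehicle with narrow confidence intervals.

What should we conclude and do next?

This reads as an informative negative result. The most obvious way for it to mislead would be leftover Rac1, since quiescent cells do not dilute existing protein by division. However, five days have passed since induction began, and the blots measure the loss directly. Taking well-behaved controls to include clear depletion, that objection falls away, while the Cre-only cells address flattening caused by induction itself.

An assay with its binding capacity exhausted could also make two groups look identical, but the activator-treated sample shows that there was room to detect a rise. Daily feeding from both sides makes it unlikely that spent medium held RhoA down in both groups. Rac1 and RhoA do share a limited pool of RhoGDI, so removing one could alter the stability of the other. The total RhoA blot would show that, and it would change the interpretation of the active fraction without overturning the measurement of active RhoA per unit protein. Narrow intervals across four independent experiments leave little room for a large effect hidden by noise.

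There remains a real possibility that RhoA rose briefly and settled, or shifted between junctions and the basal surface with no change in the total. A lysate taken on day five cannot exclude either. Those are separate hypotheses, though, and flatter cells do not specifically point to them. Losing Rac1 could plausibly lower cell height through reduced branched actin assembly or weaker lateral contacts, and even unchanged contractility could reshape a cell whose supporting structure has altered.

You can conclude with reasonable confidence that Rac1 loss flattens these cells without an appreciable rise in overall RhoA activity at the time measured. Report the knockout-to-vehicle ratio with its confidence interval, alongside the heights and blots, and avoid claiming that the shape change is independent of RhoA. This experiment needs no additions, so move on to the next question in the shape study.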